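Junction PCR is there to pick out plants whose target gene has been replaced. I read that it picks too many, perhaps partly because donor DNA can form the same junction and settle elsewhere. Band length says nothing about location.

The gel check before yeast plasmid assembly is also too generous. A long fragment may migrate properly and still be left out of the plasmid, probably because its tips are missing. My note on both is that the predicted size can belong to something I never predicted.

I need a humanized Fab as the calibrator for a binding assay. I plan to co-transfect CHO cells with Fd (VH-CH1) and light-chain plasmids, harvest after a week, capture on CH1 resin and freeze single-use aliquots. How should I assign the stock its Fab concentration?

Absorbance of a 50 kDa peak would be my version of trusting those bands. Fd paired with Fd would contribute, so I would assign too high a value and carry it into every calibration.

Some humanized heavy chains get past the chaperone BiP as secreted, disulfide-linked homodimers, light chain notwithstanding. Adding SEC-MALS, gels or melting curves won't expose them, as Fd dimers look like Fab in each.

I'll identify the pairings by non-reduced intact LC-MS. If only Fab and Fd dimer appear, I'll resolve the reduced chains and measure the calibrated molar Fd:light ratio, R. The dimer fraction is (R−1)/(R+1), so a ratio of 1.5 would mean taking 20% off the total concentration.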